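Mist an agar plate with oil, and halos appear around bacteria that make surfactant. I read that a staphylococcal strain with a smaller halo can yield the most active extract, probably because its poorly soluble peptides stay near the colony.

Tumour spheroids stained with LysoTracker Deep Red offer another surprise. Drug stress ought to brighten them, yet their total glow fades with dose, because it follows how much living tissue remains. Both readouts carry a physical property that nobody meant to measure.

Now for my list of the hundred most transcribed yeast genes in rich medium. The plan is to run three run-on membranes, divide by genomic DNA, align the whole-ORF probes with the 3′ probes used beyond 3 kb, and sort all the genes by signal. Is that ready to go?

I'm sorting objects of very different sizes, so any effect of size will pass for activity. ORF length is my counterpart to peptide mobility or tissue bulk. On the yeast platform examined, normalized run-on sinks with length faster than Pol II ChIP, so short genes would crowd my list. Aligning probe classes only removes the step between them.

It isn't ready, then. I need a second assay, though here it supplies a correction instead of a separate ranking. I'll add coding-region ChIP in rich medium, standardize both log2 datasets, and fit lowess length curves within each probe class. Before sorting, I'll subtract from every run-on score the run-on curve's excess over the ChIP curve at that length.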